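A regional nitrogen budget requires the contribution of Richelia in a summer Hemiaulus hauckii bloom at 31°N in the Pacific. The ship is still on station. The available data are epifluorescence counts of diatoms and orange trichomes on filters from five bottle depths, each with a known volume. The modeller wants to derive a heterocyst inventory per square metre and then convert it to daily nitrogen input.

Let H be hosts per litre, p the fraction carrying Richelia, and m the mean heterocysts per carrier. The true concentration is C = Hpm. A filter yields dC, where d is the fraction detected.

Direct counting assumes that d is near one. Here it can approach zero, because the symbiont may share the chloroplasts' red fluorescence and be obscured by the membrane. The budget would then lose essentially the whole association, however much water was filtered.

Hosts remain countable, so retain H and obtain p and m independently. Count live, gently towed cells from many chains on glass, then crush them slightly and separate their contents. Under epifluorescence passing red, identify trichomes of either colour by their terminal heterocysts. Excluding unreadable cells, p is positives divided by hosts scored, and m is heterocysts divided by positives.

The inventory is therefore Σ(1000 × H × p × m × Δz), with layer thickness Δz in metres. This assumes that the tow ratios hold at every depth. Estimate their uncertainty from variation among chains and tows. Converting the inventory to nitrogen input requires a separately measured fixation rate.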